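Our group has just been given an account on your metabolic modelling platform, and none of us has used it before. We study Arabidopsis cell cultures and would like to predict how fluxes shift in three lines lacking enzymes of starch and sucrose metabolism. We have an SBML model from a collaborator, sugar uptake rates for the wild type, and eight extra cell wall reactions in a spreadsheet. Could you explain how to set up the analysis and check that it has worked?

Get the wild type working first, then simulate each line as a copy with its enzyme removed. These steps describe the workflow rather than specific menus.

1. Import the SBML file and reproduce a result from your collaborator with flux balance analysis (FBA) before editing anything.
2. Add the eight reactions using the model's exact metabolite identifiers and compartments. Check mass and charge balance, and connect their products to biomass without counting the wall twice.
3. Set your medium and sugar uptake rates, usually in mmol per gram dry weight per hour with uptake negative. Close photon uptake for dark-grown cultures.
4. Run parsimonious FBA and save the fluxes as your reference. Growth should be near your measured rate, the new reactions should carry flux, and no ATP should be made with all uptakes closed.
5. Knock out each gene and confirm that its reactions close, since listed isozymes often keep them open. Block a reaction directly if you know its activity is absent.
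6. Predict mutant fluxes with minimization of metabolic adjustment (MOMA), if available, and compare with parsimonious FBA, which assumes optimal rerouting. Treat wild-type uptake as an upper limit.
7. Run flux variability analysis, trusting most the shifts whose ranges do not overlap.
8. MOMA and parsimonious FBA sum over fluxes, so writing starch or wall reactions per chain or per sugar can change predictions. Rerun with those reactions' coefficients multiplied by ten and their bounds and reference fluxes divided by ten. If conclusions change, minimize changes in metabolite turnover (each metabolite's total production) instead, where this scaling cancels.

If a starch mutant shows no change, check that the wild type makes starch. If it cannot grow, move starch from biomass to a separate demand, required only in the wild type.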